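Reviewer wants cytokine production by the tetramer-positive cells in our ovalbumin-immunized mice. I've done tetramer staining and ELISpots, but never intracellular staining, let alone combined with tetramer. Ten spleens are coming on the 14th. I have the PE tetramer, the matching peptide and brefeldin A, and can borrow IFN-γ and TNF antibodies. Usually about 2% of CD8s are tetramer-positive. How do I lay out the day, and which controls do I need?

Split each spleen between a tetramer stain and a five-hour peptide stimulation. Peptide drives TCR downregulation, so staining with tetramer only afterward misses many responders. Add wells labeled with tetramer before stimulation to give the reviewer the direct measurement.

Before the 14th, get a fixation/permeabilization kit, fixable viability dye, Fc block, and CD8 and CD44 antibodies, and check that neither borrowed antibody uses PE. For CD8, 53-6.7 can increase nonspecific Kb tetramer binding, so keep your validated clone or use KT15. Rehearse on one immunized spleen if possible.

Allow two to three morning hours to dissociate spleens, lyse red cells and plate 2 million cells per round-bottom well. Stain the tetramer-only set as usual. Label the combined wells with tetramer, wash, then stimulate these and the unlabeled wells in 200 µL complete RPMI with 1 µg/mL peptide and 5 µg/mL brefeldin A at 37°C.

After five hours, wash and stain with viability dye, Fc block and surface antibodies, repeating the tetramer first in the combined wells. Fix for 20 minutes and wash. You can stop here, leaving cells in staining buffer overnight, dark at 4°C. Stain cytokines for 30 minutes in permeabilization buffer, wash twice in that buffer, and resuspend in staining buffer. Acquiring 50,000 CD8 cells gives about 1,000 tetramer-positive events.

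Each mouse needs no-peptide wells with brefeldin A, both with and without tetramer, because tetramer itself can stimulate. Include a naive spleen for specificity, and use pooled cells for a positive control (50 ng/mL PMA, 500 ng/mL ionomycin) and stimulated fluorescence-minus-one controls. You also need single stains for compensation.

If tetramer frequency holds up after stimulation, report cytokines within that gate. If it drops substantially, report background-subtracted cytokine-positive CD8 frequencies beside each mouse's unstimulated tetramer frequency, with their ratio as an estimate of the responding fraction.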